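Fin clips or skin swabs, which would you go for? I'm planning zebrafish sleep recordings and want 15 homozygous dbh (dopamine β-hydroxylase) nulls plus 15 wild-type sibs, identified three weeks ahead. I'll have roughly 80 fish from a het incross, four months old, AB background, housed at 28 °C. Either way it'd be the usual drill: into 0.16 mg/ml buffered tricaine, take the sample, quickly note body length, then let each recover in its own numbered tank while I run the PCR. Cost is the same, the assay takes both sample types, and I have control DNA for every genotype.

Eighty fish from a het incross should give about 20 nulls and 20 wild types, with a standard deviation near four. That will probably cover 15 of each, but it leaves little room to lose nulls, especially if fewer of them reached adulthood.

A clip leaves a wound, though three weeks at 28 °C allows substantial regrowth before recording. A swab removes some protective mucus, which is replaced sooner. Netting and isolation can disturb sleep, but those effects should fade if the fish are rehoused after the PCR. Since the assay accepts both samples and has controls for every genotype, DNA quality hardly separates the options.

The tricaine, which both versions share, bothers me more. Besides immobilizing a fish, it suppresses gill ventilation and can depress the heart, producing some hypoxia. Fish compensate partly by releasing norepinephrine and epinephrine, and norepinephrine also supports the return to wakefulness. Without dopamine β-hydroxylase, the nulls can make neither. A dose that is routine for AB fish could therefore mean deeper anesthesia, slow recovery or death in precisely the animals I need. Buffering deals with the acidity but does nothing for this. I can't say how large the risk is at 0.16 mg/ml, but surviving four months in a quiet tank doesn't show that they tolerate anesthesia. With genotypes still unknown, I couldn't single them out for gentler treatment, and any losses might leave me recording an unusually robust subset.

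So the useful difference between the methods is that swabbing can readily be done awake. Four-month-old fish should be large enough to hold in a wet net on a wet sponge while the flank is stroked toward the tail for a few seconds. Restraint is a stress too, but it is brief and involves no lingering drug. The length measurement would then be the only remaining reason to anesthetize, and a photograph can supply that.

My choice is skin swabs with no tricaine, taking body length from an overhead photograph of each fish in shallow water in its numbered tank, set over a ruler.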